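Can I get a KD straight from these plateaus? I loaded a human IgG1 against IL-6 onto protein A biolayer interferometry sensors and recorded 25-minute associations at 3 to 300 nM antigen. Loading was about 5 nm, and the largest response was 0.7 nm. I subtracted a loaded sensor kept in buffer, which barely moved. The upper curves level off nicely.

Not yet. Some antibodies leave protein A faster once they bind antigen, so a plateau can be binding offset by shedding. Your reference never meets antigen and misses that loss, however steady it looks. Losing a tenth of your load would cost 0.5 nm, most of your response.

Load fresh sensors equally and dip them into 300 nM IL-6, an unrelated protein, and buffer. Also test IL-6 against an unrelated antibody. Record well past the plateau, for up to two hours, and inspect the raw traces.

If only the matching pair falls faster than the reference, antigen is inducing release. Dropping below the reference is strong evidence, but staying above it does not clear you. Release depresses plateaus and probably inflates observed rates, and dividing by the reference's remaining fraction will not repair them. Remeasure with the antibody covalently coupled to amine-reactive sensors.

If there is no extra decline, ordinary subtraction is reasonable, though you should confirm long runs against covalent curves and constants. How common release is remains unknown, so check each pair.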